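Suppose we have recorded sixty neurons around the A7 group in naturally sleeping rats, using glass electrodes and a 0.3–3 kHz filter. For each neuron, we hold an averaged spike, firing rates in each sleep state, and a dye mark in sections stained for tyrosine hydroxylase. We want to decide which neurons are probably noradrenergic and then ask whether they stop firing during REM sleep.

Start with how spike durations arise. With the main peak upward, let D2 run from onset to the baseline crossing after the peak, and D3 from onset to the following trough.

Ordinary spikes behave like one shape stretched by a factor s. Thus D2 = sa, where a is a typical first-phase duration, and D3 ≈ 1.5sa. Noradrenergic-type spikes have a similar first phase but an extra trough delay, giving D3 ≈ 2.3sa.

Absolute duration therefore mixes stretch with shape. An ordinary spike with s = 1.4 and a noradrenergic-type spike with s = 0.9 both reach their troughs near 2.1a. Requiring a notch cannot settle the matter, since many putative noradrenergic spikes have none.

Division removes s, leaving D3/D2 near 1.5 or around 2.3. Compute it for every neuron and take values above about 1.7 as candidates. That boundary lacks independent validation, so move it to the gap in your histogram while blind to sleep firing, and force no split without a gap. Call candidates putative noradrenergic only where their marks lie among stained neurons.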